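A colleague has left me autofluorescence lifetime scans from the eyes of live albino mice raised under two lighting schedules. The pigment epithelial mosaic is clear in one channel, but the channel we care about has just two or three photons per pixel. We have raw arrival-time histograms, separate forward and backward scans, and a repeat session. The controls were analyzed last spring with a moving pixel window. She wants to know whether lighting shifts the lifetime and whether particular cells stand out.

With so little light, I want one decay per cell. The main danger is comparing those fits with last spring's numbers. Pooling can lengthen the fitted mean, perhaps because window histograms contain too few late photons, and I could mistake that for a lighting effect. Acceptable χ² values would not make the methods interchangeable. Both groups need the same processing.

1. I will segment the clear channel, smoothing only the copy used to draw outlines.
2. I will register the dim channel using vessels and fluorescence patterns, then transfer the mask.
3. I will drop partial cells and one-pixel borders and sum the remaining raw histograms within each cell.
4. For totals of 300 photons or more, I will fit two exponentials by maximum likelihood and calculate τm = a₁τ₁ + a₂τ₂, where a₁ + a₂ = 1.
5. From each histogram h(t), I will calculate g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), with ω equal to 2π times the pulse rate. These phasor coordinates will decide which cells stand out. Separate fit components remain too unstable for anything but image averages.

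The retinal evidence is slim and other labs' results are mixed, so anyone trying this in mice should measure the offset. I will run window and cell fits on the same scans and report paired differences. Next I will randomly discard photons until the cell histograms match window counts. A drop in τm would support the photon explanation. I will also try Bayesian fitting, since the offset may change with the estimator. A flat plot of lifetime against brightness within one image would not rule it out.

Finally, I will check agreement between scan directions and between sessions. Shifting the mask one pixel should preserve cell values, while rotating it 90° should destroy agreement. For the lighting comparison, my sample size is the number of mice.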